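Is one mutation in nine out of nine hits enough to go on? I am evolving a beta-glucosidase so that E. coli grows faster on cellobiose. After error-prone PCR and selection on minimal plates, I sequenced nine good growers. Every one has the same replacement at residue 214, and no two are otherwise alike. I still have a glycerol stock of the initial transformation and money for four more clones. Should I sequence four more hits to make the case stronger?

Spend that money on four clones that have never faced the cellobiose selection. Plate your glycerol stock on rich medium with the plasmid's antibiotic and take colonies regardless of size.

More hits cannot separate the two explanations you have. Either selection pulled out the change at 214, or nearly everything you plated already had it. The latter can happen when a low-level variant in your template, invisible in an ordinary trace, gets through a bottleneck during library construction. The polymerase adds different errors to its copies, so no two look alike. If 95% of the library had the change, you would get nine out of nine about 63% of the time (0.95^9) even if it were neutral.

If the random clones also have it, assume for now that it came along for the ride, and examine your hits' other mutations for clusters or similar chemistry. If none has it, your case improves, but four clones miss a variant at 20% frequency about 41% of the time. In both cases, confirm by moving 214 and your other candidates one at a time into a sequence-checked parent clone and comparing growth in freshly transformed cells.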